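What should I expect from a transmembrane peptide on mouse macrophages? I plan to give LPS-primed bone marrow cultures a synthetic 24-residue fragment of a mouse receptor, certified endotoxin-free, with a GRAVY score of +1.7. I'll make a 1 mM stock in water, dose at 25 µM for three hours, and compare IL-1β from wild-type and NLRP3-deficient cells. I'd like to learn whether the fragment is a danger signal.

Best answer: Endotoxin is everyone's first thought, but your certificate addresses that.

I'd look instead at the pairing of high hydropathy with a water stock. Substances like that often stay partly solid, which leaves less in solution and hands macrophages something to engulf. Engulfed solids can activate NLRP3 with little regard to their biological origin.

So you may get IL-1β from wild-type cells and little from the knockout, and call the fragment a danger signal when you have tested its clumps. You might also miss its activity in solution. The hydrophobic fungal peptide candidalysin can do both: from water it can be largely microparticles, weakly active, and dependent on NLRP3 for IL-1β release, probably as an artefact. Even there labs disagree, and for your peptide and cells it is only a suspicion.

For candidalysin, the advice is neat DMSO first, doses around 1 µM and below, and a particle check. Borrow the procedure, but establish your own dose. Dissolve dry peptide at 1 mM in DMSO, and pilot 0.1–10 µM with IL-1β and LDH readouts, matching 1% DMSO and confirming tolerance. Compare water and DMSO working dilutions at 200× with vehicle and a soluble peptide, then try both on both genotypes. NLRP3 dependence found only where microparticles are visible would point to an artefact. If your peptide demonstrably dissolves in water, you can keep using water.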